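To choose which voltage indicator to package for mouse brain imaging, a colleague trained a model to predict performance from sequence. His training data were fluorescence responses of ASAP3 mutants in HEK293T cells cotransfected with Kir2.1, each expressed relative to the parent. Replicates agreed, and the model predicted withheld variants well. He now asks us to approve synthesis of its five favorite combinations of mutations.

The order should wait until the training scores are checked. Kir2.1 cuts ASAP3's signal roughly in half and shifts its working range positive, even at controlled voltage. The suppression needs no channel current, and individual substitutions can strengthen or weaken it. The model may therefore have learned resistance to Kir2.1, which might bring no benefit in the target neurons. Replicates and withheld variants share this bias, and scaling to the parent removes only a common factor.

He should select the parent and several high, middle and low scorers, then clamp each with and without Kir2.1. After normalizing to −120 mV, he should calculate ΔF = F(−120) − F(+80) and the fractional loss, 1 − ΔF(with channel)/ΔF(alone), and compare midpoints. Low scorers matter because excellent but susceptible sensors would be hidden there.

If losses differ enough to reorder the variants, he should remeasure the library and retrain. Kir2.2 is a sensible replacement, provided it passes the same check and gives an adequate resting potential. Testing only the five designs would never reveal what the model wrongly rejected.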